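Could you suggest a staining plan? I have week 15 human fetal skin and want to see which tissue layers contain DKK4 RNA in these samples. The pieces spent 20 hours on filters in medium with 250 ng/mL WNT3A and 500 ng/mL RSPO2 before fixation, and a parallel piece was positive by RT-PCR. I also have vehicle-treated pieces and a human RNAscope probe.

Routine RNAscope is appropriate. DKK4 is expected to fall below detection, despite a PCR band, when human fetal skin is fixed without culture. Yours received WNT3A and RSPO2, which induce it, so you can expect visible signal.

Process treated and vehicle sections together with the normal positive and negative control probes. Counterstain the nuclei, keep imaging settings identical, and count dots per cell in each layer. Vehicle pieces should be faint and treated pieces distinctly brighter. Describe the distribution as that of stimulated explants.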